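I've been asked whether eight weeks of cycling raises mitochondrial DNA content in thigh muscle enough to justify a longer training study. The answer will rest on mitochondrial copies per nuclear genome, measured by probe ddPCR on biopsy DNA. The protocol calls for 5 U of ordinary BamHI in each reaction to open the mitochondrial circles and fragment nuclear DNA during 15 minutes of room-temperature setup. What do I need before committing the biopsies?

I need evidence of cutting. QX200 EvaGreen Supermix apparently suppresses certain enzymes when cool: with this dose and timing, BamHI-HF and HindIII-HF leave DNA mostly whole, while ScaI-HF cuts. My probe mix and ordinary BamHI may behave differently, and a vendor's endorsement won't settle it. I'll incubate 140 ng of spare DNA in 22 µL of 1× mix exactly as planned, then run a gel alongside untreated DNA and a BamHI-buffer digest. Matching smears mean I proceed. Otherwise I'll retest with 5.5 U of ScaI-HF, sites permitting, before touching the biopsies.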